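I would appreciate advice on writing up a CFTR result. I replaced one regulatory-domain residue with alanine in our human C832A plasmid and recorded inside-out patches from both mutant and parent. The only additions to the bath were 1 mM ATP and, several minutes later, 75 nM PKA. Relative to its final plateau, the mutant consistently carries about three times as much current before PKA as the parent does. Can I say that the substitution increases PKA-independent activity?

Yes, provided the difference holds statistically across patches. A threefold effect in C832A deserves suspicion when it follows cytoplasmic MTSET, which can roughly double or triple that background's current regardless of phosphorylation. MTSES causes its own trouble, with heavy, irreversible inhibition at 50 µM. Accounts of those effects vary, so test them on your parent if you later add labeling experiments.

Your patches saw only ATP and kinase, so neither reagent can explain the difference, and the ordinary comparison is appropriate.

For every recording, remove the leak and divide the steady current in ATP by the plateau after PKA. This adjusts for differing channel numbers. Compare those fractions between constructs, treating each patch as one observation, and show the individual values with a confidence interval for the difference. Make sure the small initial currents are resolved above noise.

You can then report greater relative activity before PKA, consistent with the original side chain helping to keep the channel closed. State that both constructs carried C832A.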